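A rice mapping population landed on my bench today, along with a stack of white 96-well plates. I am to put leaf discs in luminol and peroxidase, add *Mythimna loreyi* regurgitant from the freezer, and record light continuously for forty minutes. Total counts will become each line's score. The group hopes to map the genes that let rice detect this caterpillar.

The regurgitant would be sitting in the very wells where the light is made. Crude material can suppress luminol even at 1:500, so I might score responsive lines as blind to the insect. I cannot count on heat to fix that, and a weaker dose means less elicitor.

My first job is therefore to clear one pooled, unheated batch and dialyze it against cold water at a 3.5 kDa cut-off. I will use the retained liquid at 1:100. For a 200 µL well, that means 2 µL multiplied by the ratio of recovered to starting volume. I will also extend recording to about five hours, with rested discs, baseline readings and water controls.

Support for this comes from tube measurements, so my peroxidase plates need their own check. In disc-free wells, I will compare the signal added by 2 µM H2O2 in water, crude and dialyzed material. If the dialyzed wells fall well short of water, I will dialyze longer and make matching standards. Any loci I map will concern the large elicitors that remain.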